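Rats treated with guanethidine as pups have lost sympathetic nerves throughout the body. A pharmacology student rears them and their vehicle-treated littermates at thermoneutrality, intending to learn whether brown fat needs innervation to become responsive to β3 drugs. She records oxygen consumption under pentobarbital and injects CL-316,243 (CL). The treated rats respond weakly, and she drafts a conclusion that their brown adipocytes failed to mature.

**1. Could these rats have normal brown fat?**

Yes. CL stimulates adipocytes directly, but their oxygen still arrives through the lungs and circulation. Pentobarbital depresses both, and animals without sympathetic support probably cannot compensate. The same anesthetic dose can thus handicap one group more.

**2. How should she repeat the measurement?**

She should keep the rats awake, one per thermoneutral metabolic cage. After about 90 minutes of acclimation, a saline injection reveals the handling response. Following a uniform settling period, she gives CL and records for about three hours. The response is sustained energy expenditure minus settled baseline, excluding injection spikes, with body mass, sex, and activity taken into account. The evidence is limited and comes from mice, so she should pilot the timing and the mouse dose, 1 mg/kg subcutaneously, in rats.

**3. What would justify blaming the fat?**

She needs a defect that appears without the circulation. She should measure respiration in collagenase-digested tissue at baseline and after CL, oligomycin, and FCCP, alongside depot mass, UCP1, and respiratory chain proteins. Normal findings would direct her elsewhere.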